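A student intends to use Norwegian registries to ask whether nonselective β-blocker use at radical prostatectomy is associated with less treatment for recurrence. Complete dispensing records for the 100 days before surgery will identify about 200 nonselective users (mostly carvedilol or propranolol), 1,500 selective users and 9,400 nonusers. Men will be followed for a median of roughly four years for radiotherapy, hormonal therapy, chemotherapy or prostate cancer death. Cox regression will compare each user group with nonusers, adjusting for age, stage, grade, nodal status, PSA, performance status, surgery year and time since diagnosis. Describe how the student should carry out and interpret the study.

A hazard ratio below 1 for nonselective users, with one near 1 for selective users, would suggest that β2 blockade is associated with less treatment for recurrence. The student should fix exposure from preoperative dispensing, start follow-up at the same point for everyone, censor at other deaths, emigration or study end, and check proportional hazards. Confidence intervals should be reported, since 200 men will supply only a few dozen events.

Could aspirin, statins or metformin deserve the credit instead? They would need to reduce recurrence substantially and be concentrated among nonselective users. Their effects on recurrence are uncertain and probably modest. As a rough illustration, a drug that lowered the hazard by 15% and was 30 percentage points more common among users would produce a hazard ratio of only about 0.95. Moreover, selective users probably take these drugs at least as often, since propranolol is frequently prescribed for tremor or migraine. Any benefit would therefore appear in that group too, and would largely cancel in a direct comparison of the two user groups, which the student should report.

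The straightforward reading holds, and the study can proceed with the planned model. A clear reduction confined to nonselective users would support an association specific to those drugs, though observational data cannot establish causation. Similar estimates in both groups would give no support for a β2-specific effect, and a wide interval spanning 1 would be inconclusive.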